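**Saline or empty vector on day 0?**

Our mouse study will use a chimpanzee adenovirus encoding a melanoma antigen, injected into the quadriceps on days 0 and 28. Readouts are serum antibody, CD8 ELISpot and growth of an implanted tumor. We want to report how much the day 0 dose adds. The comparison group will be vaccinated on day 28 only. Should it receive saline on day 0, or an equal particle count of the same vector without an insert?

**Best answer**

With the second option, your placebo and your later treatment share a component that the animal can learn to recognize. Whenever that is so, the placebo may change how well the treatment works, since defenses raised by the first encounter are waiting at the next.

The shared component here is the adenovirus particle. Immunity to it could blunt the day 28 vaccination in your controls, lowering the baseline and making the day 0 dose seem more valuable than it is.

That is the usual outcome with human adenovirus type 5 in mice, where earlier exposure weakens or eliminates antibody and CD8 responses to encoded antigens. It isn't uniform across labs, and antibodies can even increase, for example against epitopes displayed on the capsid fiber. Your vector is different, so take this as grounds for checking whether its empty version is neutral.

Make saline-first the primary comparator, within four groups on one schedule:

- A receives vaccine twice.
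- B receives saline, then vaccine.
- C receives empty vector, then vaccine.
- D receives saline twice, as the tumor growth baseline.

Report A − B as what the prime adds, using mean log titers for antibody. A − C isolates the contribution of the antigen in the first dose. Estimate the vector's own effect, C − B, with two-sided confidence intervals separately for antibody, ELISpot and tumor growth, since they need not move together.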